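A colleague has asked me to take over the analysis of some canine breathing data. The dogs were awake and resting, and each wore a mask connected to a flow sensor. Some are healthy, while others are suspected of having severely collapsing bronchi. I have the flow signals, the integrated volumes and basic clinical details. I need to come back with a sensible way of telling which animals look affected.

My first instinct is to look for a hollowed-out flow-volume curve. But what would these dogs actually do? If they force most of the air out early, probably with the abdomen, and then exhale feebly for a long while, the abnormality is mainly duration. A volume axis would shrink it to almost nothing. I need seconds along the bottom of my plots.

That makes the endpoint important. I'll confirm the baseline, select five to ten consistent breaths, and accept only a sustained inspiration as the end of each.

From flow against time, I'll measure how long expiration continues after the descending trace crosses 25% of peak, then divide by the whole expiratory time. From remaining volume against time, I'll express the area beneath the curve as a percentage of the rectangle formed by tidal volume and expiratory time.

Medians above 0.14 for the former, or 31% and under for the latter, earn a provisional flag. I must make sure a loose mask or a rest between breaths isn't fooling me. Support for those cutoffs is slim, and accuracy in large breeds or mild disease is unknown, so I'll ask for blinded bronchoscopy before trusting them.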